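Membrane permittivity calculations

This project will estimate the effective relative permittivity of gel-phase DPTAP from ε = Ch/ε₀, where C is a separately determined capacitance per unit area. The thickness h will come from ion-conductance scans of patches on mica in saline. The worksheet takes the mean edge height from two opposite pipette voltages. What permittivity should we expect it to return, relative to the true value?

Expect nearly double, since a 5 nm bilayer averages near 9 nm at ±100 mV.

1. Remove the averaging. Lipid and mica differ in charge, making height depend on bias, and opposite errors do not cancel.
2. Scan one edge at +100, −100 and +100 mV, waiting 2–5 minutes after switches. A reversible change at the mica step alone indicates the artifact.
3. Enter the step between stacked DPTAP layers as h, because it is independent of bias. Without stacks, use atomic force microscopy in buffer at about 100 pN, checked against the expected molecular height.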